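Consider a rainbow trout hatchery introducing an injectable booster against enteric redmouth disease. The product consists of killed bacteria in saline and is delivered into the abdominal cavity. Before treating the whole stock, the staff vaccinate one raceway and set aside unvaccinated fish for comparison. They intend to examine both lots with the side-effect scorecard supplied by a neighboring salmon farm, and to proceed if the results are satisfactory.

The telling detail is that a salmon scorecard is being applied to trout given an oil-free product. The standard Speilberg scale chiefly follows adhesions and reserves pigmentation for grades 5–6. Trout can form pigment without adhesions, and spots may be common within weeks of plain bacterin. Frequency estimates remain rough, so each hatchery should count affected fish among both vaccinates and controls.

Supplement the card with two independent scores, one for pigmentation and one for adhesions. On each, 0 means none, 1 single, 2 moderate and 3 extensive. Pigment usually lies in the fat below the needle's entry point. Add buffer-injected controls, and examine fish at about three and ten weeks at 15 °C.

Two findings escape all three scores. The first is abdominal fluid, which is sought by checking for distension and then inspecting the opened cavity. The second is microscopic fibrin, which stains red with martius scarlet blue. Section the injection site, anterior kidney, spleen, liver and heart, including those of controls, since unvaccinated trout also carry deposits.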